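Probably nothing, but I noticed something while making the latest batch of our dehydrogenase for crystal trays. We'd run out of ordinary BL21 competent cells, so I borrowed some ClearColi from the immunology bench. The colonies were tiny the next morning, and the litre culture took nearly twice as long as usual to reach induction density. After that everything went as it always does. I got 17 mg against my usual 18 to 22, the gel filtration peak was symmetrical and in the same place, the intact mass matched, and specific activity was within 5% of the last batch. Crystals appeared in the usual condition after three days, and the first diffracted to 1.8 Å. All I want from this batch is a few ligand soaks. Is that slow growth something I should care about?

No, that's normal for ClearColi. It has a modified outer membrane lipid and grows at roughly half the rate of ordinary BL21, so tiny colonies and a longer wait for induction are expected. Your mass, gel filtration, activity and 1.8 Å diffraction all say the protein is fine, and 17 mg is close enough to your usual yield.

Go ahead with the soaks as you would with any other batch. If the ligands are in DMSO, try a spare crystal at the same solvent concentration, which checks tolerance and gives you a matched reference dataset. Note the strain for your methods and deposition, and if you borrow it again, just allow the plates and culture extra time.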